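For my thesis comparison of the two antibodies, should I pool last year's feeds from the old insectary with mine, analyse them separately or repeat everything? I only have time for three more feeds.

I'd analyse them separately, with your three new feeds as the main comparison and last year's as supporting evidence. There's no need to repeat everything.

1. Test both antibodies and a negative control in every feed, using the same culture and last year's concentrations. Aim for 30 to 50 guts per group, counted blind.
2. Calculate inhibition against each feed's own control, since baseline infection varies too much to pool raw counts.
3. Plot the results by feed. If both years agree, add a combined negative binomial mixed model, with insectary as a fixed effect and feed and cup as random effects.

Only combine old feeds that tested both antibodies together, or antibody and feed differences become confounded. Decide now what counts as a failed feed, based on control infection.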